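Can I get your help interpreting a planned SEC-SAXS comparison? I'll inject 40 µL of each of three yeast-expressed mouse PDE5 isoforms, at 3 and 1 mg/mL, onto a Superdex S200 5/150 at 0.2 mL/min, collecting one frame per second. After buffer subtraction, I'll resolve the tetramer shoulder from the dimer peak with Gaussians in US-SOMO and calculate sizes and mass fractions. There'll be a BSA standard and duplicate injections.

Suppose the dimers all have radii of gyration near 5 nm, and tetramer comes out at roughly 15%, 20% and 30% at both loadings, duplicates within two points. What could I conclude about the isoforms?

Let's sketch the trace, with a main dimer peak and a tetramer shoulder on its leading edge. Because they overlap, our choice of peak shape or software could move signal between them. How much would have to move? To erase 15% versus 30%, we would need a fifteen-point error that differs between closely related proteins run and fitted in the same way. With a visible shoulder and good fits, we would expect roughly a few points, mostly in the same direction for all three. We also have help from the tetramer scattering about twice as strongly per unit mass at zero angle, which our conversion to mass fractions must allow for. Duplicates won't reveal model bias, so the five-point gap is less secure, and a refit with skewed Gaussians would show its sensitivity.

The dimer sizes depend even less on the fit. We can read them from the trailing half of the main peak, where little tetramer remains, and look for a steady radius of gyration across frames.

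Next we ask whether the species interconvert on the column, which would undermine treating them as separate peaks. For a rapid equilibrium, threefold dilution should take 30% tetramer to roughly 16%. We see no shift, so the tetramer behaves as a stable or slowly exchanging species over the dilution and run time.

We can conclude that the three isoforms form dimers of similar overall size, about 5 nm in radius of gyration, and that these preparations are mainly dimeric with differing tetramer contents. The 30% sample clearly has the most, while the other two differ modestly. Similar radii don't establish identical conformations, and the percentages describe the purified, yeast-expressed material rather than association constants or proportions in mouse tissue.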